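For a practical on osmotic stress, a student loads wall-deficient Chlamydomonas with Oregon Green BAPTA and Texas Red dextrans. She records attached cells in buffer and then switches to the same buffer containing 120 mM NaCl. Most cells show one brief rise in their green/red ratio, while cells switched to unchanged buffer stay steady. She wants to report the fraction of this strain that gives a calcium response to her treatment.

**1. When would this strain be a poor choice?**

It would be risky for hypo-osmotic shock, during which wall-deficient cells can stay silent while walled cells spike.

**2. Does that concern affect her experiment?**

It does not, because she added salt. Wall-deficient cells can respond readily to 120 mM NaCl, typically with one spike, so she can proceed.

**3. How should she calculate the result?**

She should count cells exceeding 1.03 times their baseline ratio for at least two consecutive frames, divide by all cells scored, and report this beside the buffer-only fraction.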